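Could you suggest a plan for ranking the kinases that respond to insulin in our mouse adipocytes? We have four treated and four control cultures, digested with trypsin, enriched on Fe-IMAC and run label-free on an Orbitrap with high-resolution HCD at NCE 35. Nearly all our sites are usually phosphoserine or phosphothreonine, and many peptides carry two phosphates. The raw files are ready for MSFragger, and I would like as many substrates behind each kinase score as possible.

First, remove phosphate from the variable modifications and search it only in labile mode, with offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. At NCE 35 most phosphates fall off, so summed offsets identify even your doubly phosphorylated peptides. Expect roughly 15% more matches than if you kept variable phosphate alongside the offsets.

Enable delta mass localization with a −18.01056 fragment remainder, report shifts as variable modifications, and filter to 1% FDR after Percolator. Localize with PTMProphet in lability mode, then score kinases from changes at confidently placed sites.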